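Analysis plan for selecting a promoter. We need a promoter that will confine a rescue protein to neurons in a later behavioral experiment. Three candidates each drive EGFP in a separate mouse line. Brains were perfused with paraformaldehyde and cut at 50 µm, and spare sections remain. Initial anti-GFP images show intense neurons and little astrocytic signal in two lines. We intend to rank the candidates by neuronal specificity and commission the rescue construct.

The ranking depends on astrocytes being truly negative, which the initial images cannot establish. Fixation probably masks GFP epitopes, so thin, dim astrocytes can vanish while neurons stay bright. A broadly active promoter could therefore win.

Before ranking, we will split adjacent sections from every animal, including transgene-negative controls. One set will spend 15 minutes at 80°C in 0.1 M Tris (pH 8.0) with 50 mM glycine, then be cooled and rinsed before blocking. The other will remain unheated. Both will receive anti-GFP with NeuN or an astrocyte marker, using SOX9 in cortex, where GFAP misses many cells.

Imaging settings will be identical, and thresholds will come from negative tissue given the matching treatment. For each line, region and cell type, the outcome will be double-positive cells divided by all marker-positive cells.

If heating raises the astrocytic fraction while controls stay blank and morphology and markers survive, all candidates will be ranked on heated sections. Support for retrieval is limited and qualitative, so unheated counts will stand if our pairs show no gain.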